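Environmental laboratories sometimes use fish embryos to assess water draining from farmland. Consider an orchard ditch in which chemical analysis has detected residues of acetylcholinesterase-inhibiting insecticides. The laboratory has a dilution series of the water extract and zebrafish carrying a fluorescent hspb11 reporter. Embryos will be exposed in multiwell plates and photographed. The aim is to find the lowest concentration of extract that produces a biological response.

The embryos must be able to contract their muscles throughout exposure. Acetylcholinesterase inhibitors overstimulate muscle, and the reporter appears to register that activity. Adding tricaine to keep embryos aligned for the camera suppresses a response that could otherwise reach roughly threefold, making contaminated water look clean. The same precaution applies to a warm pulse used as a positive control, where tricaine for just the hour at 37 °C abolishes induction.

First, allocate 20–30 embryos to each dilution and to a vehicle control, all without anesthetic. Small wells can limit wandering while permitting movement. Prepare matching extract and vehicle groups with about 640 μM tricaine to test whether any signal depends on activity.

Second, expose from 9 to 48 hours post-fertilization. Record deaths, and look for increased twitching once the embryos are old enough to move.

Third, immobilize the unanesthetized groups when exposure is complete. Photograph all embryos in one orientation and quantify the trunk, where muscle and notochord may be combined.

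Fourth, calculate fold induction as mean fluorescence in extract divided by mean fluorescence in vehicle under the same anesthetic condition. An activity-dependent response gives a value above one that falls to about one under tricaine.

Finally, choose a threshold beyond control variation, such as 1.5-fold. Estimate where the unanesthetized series first reaches it and compare that concentration with the lethal range. The fitted curve should be allowed to turn downward at high doses.

Muscle damage requires a separate birefringence measurement, bearing in mind that prolonged tricaine itself lowers birefringence. A negative reporter result also cannot certify the water as harmless, because substances that impair movement without overexciting muscle may escape detection. Mixtures may behave differently from single compounds, so include a known inducer, alone and added to the extract, to verify that the assay can respond.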